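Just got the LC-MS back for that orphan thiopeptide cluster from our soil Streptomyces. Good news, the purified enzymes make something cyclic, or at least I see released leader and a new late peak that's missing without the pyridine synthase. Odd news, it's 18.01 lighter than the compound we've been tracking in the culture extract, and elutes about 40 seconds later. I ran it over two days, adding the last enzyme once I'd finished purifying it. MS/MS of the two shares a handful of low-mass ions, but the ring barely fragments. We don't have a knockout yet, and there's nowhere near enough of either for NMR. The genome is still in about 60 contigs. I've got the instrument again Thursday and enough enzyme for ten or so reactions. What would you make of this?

My best bet is that you have the right cluster and overdehydrated the peptide while it waited for the pyridine synthase. A loss of 18.01 and later elution fit an extra dehydration at a serine or threonine that normally survives, probably because cyclization gets there first. The link is still provisional, since shared low-mass ions could come from a related thiopeptide.

For Thursday, I'd spend two reactions on having every enzyme present from the start, one on repeating the delayed addition, and one on omitting the synthase. In another, install the azoles first, then add dehydratase and synthase together. That order leaves lactazole one dehydration short but suits some other pathways, so yours needs testing. Use two more for the complete mix with either fivefold less dehydratase or threefold more synthase, and save the rest. Sample each at roughly 1 hour, 4 hours and overnight, and extract traces for the culture compound's mass and one water on either side. If I'm right, starting with everything together will give the matching mass, while the linear peptide will lose an extra water over time without the synthase. Fragment that linear species, which should be much easier to read than the ring.

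If the matching product appears, co-inject it with the extract on a shallow gradient and compare accurate mass and MS/MS at stepped collision energies. One peak with matching spectra would be strong evidence for the assignment. Before then, search your existing data for traces of the heavier compound in the reaction and the lighter one in the extract.

Should timing make no difference, the culture compound may gain water afterwards, either through hydrolysis of an azoline during workup or through a tailoring enzyme you haven't included. A fresh, cold, neutral extraction tests the first. For the second, check whether the cluster runs off a contig end, and search the assembly for another precursor gene while you're there. Long-read sequencing would close any gap, and a knockout or heterologous expression remains the way to settle it if the products never match.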